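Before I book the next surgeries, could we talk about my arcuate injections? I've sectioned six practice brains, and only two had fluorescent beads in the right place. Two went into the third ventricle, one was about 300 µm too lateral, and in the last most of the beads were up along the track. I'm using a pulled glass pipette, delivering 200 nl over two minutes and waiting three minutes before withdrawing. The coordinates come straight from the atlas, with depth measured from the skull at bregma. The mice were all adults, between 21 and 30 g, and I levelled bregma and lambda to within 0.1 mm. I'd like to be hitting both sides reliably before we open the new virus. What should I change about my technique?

I'd work on your mediolateral positioning first, since it could explain three of the four misses. The beads along the track are a separate problem, most likely reflux from injecting quickly and withdrawing early.

Levelling bregma and lambda doesn't correct sideways roll, and at this depth a three degree tilt moves the tip about 300 µm. Measure skull height 2 mm either side of the midline and reseat the head until the readings agree within 0.03 to 0.05 mm. Check that the pipette is vertical by running it down beside a set square, and repeat this for every new pipette. Sutures also wander, so check your midline against the centre of the sagittal sinus.

I'd start around 1.6 mm behind bregma, 0.3 mm either side and 5.8 mm below the skull at bregma, then adjust from your histology. Going much closer to the midline risks the ventricle. Use practice mice matching your experimental animals in sex and age, ideally within a few grams.

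For the reflux, drop to about 100 nl per side at 25 to 50 nl per minute, wait ten minutes, and withdraw at about 1 mm per minute. Use a long taper with a 20 to 30 µm tip, nick the dura so the glass doesn't bend, and watch the meniscus to confirm delivery.

Before booking, look at the tracks in your existing sections. Slanted tracks suggest roll or a tilted pipette, while vertical but displaced tracks suggest a wrong zero. If both sides are too medial, widen the coordinate. If straight, well placed tracks still leak into the ventricle, move out another 50 µm and try 50 nl.

Then do four or five more bilateral practice mice, with a different bead colour on each side so you can trace any leak. I'd open the virus once about four in five hit both sides, and still allow a few spare animals for misses.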